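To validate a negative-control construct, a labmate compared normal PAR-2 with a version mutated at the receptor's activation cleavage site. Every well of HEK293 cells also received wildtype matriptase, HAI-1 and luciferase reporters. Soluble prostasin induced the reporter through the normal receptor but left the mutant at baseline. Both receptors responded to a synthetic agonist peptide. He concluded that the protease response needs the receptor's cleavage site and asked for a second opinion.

These signals arise when a protease cuts PAR-2 and exposes a tethered ligand, which switches on the receptor and ultimately the reporter. An agonist peptide bypasses the cut.

A silent cleavage-site mutant deserves suspicion when the mutation locks matriptase as a zymogen. Soluble prostasin can miss the activity of that form, which appears when full-length, active, membrane-anchored prostasin is coexpressed. Here, however, the mutation is in the receptor, and matriptase is wildtype throughout. Soluble prostasin is a suitable stimulus for that enzyme, so both receptors faced the same working protease system. The peptide response also shows that the altered receptor is accessible and able to signal.

His reading is sound, and he can finish the analysis as usual. He should divide firefly by Renilla in each well, express each treatment relative to vehicle for the same receptor, and compare induction across independent transfections. There is no need to repeat the work with prostasin plasmid. His report should leave open which protease cuts the receptor, since this readout cannot distinguish them.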